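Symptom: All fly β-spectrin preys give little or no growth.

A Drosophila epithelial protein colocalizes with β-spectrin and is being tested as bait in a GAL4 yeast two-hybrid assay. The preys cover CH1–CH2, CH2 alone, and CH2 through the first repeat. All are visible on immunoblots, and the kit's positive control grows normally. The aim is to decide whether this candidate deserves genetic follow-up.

The usual remedy is to try more combinations of whole domains, but any inhibitor within a domain travels with it. All these preys contain CH2's opening helix, which can inhibit binding in mammalian β-spectrins.

Align the fly protein with mouse βII-spectrin and clone the equivalent of residues 185–411, omitting both CH1 and that helix. Titrate 3AT against a matched helix-containing prey, equivalent to 169–411. Much greater tolerance suggests masking, provided bait mutants and truncated paralogues support specificity. The effect may not transfer to flies, but test this pair before dropping the candidate.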